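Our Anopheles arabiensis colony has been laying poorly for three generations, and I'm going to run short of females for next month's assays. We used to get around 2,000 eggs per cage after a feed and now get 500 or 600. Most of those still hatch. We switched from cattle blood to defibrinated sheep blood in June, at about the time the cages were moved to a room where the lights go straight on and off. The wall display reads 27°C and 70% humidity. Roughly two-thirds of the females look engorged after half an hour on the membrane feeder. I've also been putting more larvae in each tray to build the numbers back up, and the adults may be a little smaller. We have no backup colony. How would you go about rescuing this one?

My best bet is poor mating since they lost dusk, compounded by the blood change and crowding. Unmated Anopheles feed but rarely lay, so the eggs you do get can still hatch well. With no backup, I'd fix all three now.

- Restore 30 to 60 minutes of dawn and dusk using a dim lamp on a timer, with fully dark nights, or return to the old room. Allow four or five nights of mating before feeding.
- Go back to fresh cattle blood at 37°C. Remove sugar for six hours beforehand, feed in darkness, and give two meals two or three days apart.
- Thin larvae to your old density, or about 200 per litre, because smaller females lay fewer eggs.

To find the main cause, dissect spermathecae from 20 week-old females. If fewer than about half contain sperm, suspect mating. If most do, tube 20 engorged females individually per blood source and count eggs. Small batches on sheep alone implicate the blood, while small batches on both suggest body size. Check temperature and humidity beside the cages too, as wall displays can mislead.

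Protect your breeding stock even if assays slip, since recovery may take two generations. Request eggs of the same strain now as a fallback, then keep a second cage in another room.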